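A hasty reader would call an EZH2 variant inhibitory if cells carrying it had less histone methylation than cells given empty vector. The enzyme may merely be inactive. Empty-vector cells keep extra methylation, possibly supplied by a related enzyme that any assembling EZH2 displaces.

Someone examining horse biopsies might similarly declare an injection safe because treated and saline sites look alike. Yet shaving and scrubbing can ulcerate both, masking injury from the formulation. Both errors come from trusting a baseline that has an activity of its own.

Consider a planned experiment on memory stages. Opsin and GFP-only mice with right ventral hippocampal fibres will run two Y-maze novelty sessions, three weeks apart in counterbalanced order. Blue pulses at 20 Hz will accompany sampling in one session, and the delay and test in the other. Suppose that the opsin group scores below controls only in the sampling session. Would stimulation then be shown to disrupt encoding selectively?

Two differences are being compared, but the control procedure changes between them. Wherever a control imitates the treatment more strongly, the treatment appears weaker. Like empty vector, the GFP group may be a displaced zero, and like scrubbed skin, it may already show the damage being sought. A retrieval deficit would then vanish, creating false selectivity.

This task has just such an asymmetry, although the evidence is thin. Controls that reach 65% after sample-phase light can sink to about 50% under delay-and-test light, probably because flashes distract them. Test the GFP mice against chance separately for each schedule. Selectivity is arguable only if they clearly prefer the novel arm in both. If both groups sit at chance under the later light, keep the encoding result and report the retrieval assay as failed.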